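Can the more damaged cell show less evidence of damage? Injured mitochondria spill cytochrome c into the surrounding cytosol, where researchers measure it. But brain immune cells exposed to amyloid beta probably ship it out in vesicles, some cell lines faster than others, which can reverse their apparent ranking. Any tally of what is present depends partly on what gets away.

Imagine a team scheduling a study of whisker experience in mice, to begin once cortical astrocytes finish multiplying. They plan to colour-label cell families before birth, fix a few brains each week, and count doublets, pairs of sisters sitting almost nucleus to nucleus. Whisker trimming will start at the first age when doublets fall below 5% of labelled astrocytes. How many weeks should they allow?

This schedule also lets a tally speak for a process, and a tally can stay high after its source dries up if little escapes. Division supplies doublets as leakage supplies cytochrome c, while sisters escape by drifting apart. With less drifting, the team would keep waiting after multiplication had ended.

They should change their trigger. Roughly 20% of labelled astrocytes are in doublets at four, seven and 21 days old, although division has almost stopped by three weeks. Later sisters travel less, and many appear to settle side by side, making doublets unreliable evidence of fresh division. The team should sample those three ages for Ki67, a marker of cycling cells, and start when that signal is nearly gone, provisionally by day 21.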